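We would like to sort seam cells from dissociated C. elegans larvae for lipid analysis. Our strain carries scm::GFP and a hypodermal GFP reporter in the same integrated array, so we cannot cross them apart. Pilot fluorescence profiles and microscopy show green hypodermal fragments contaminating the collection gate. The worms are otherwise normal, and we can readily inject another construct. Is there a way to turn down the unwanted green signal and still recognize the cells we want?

Express an intron-spaced GFP hairpin from dpy-7syn1 in the strain you already have. It may seem certain to extinguish both reporters, given that worm RNAi is systemic, but this design can suppress hypodermal GFP with no visible loss of scm::GFP. Do not substitute the native dpy-7 promoter, whose weak expression in dividing seam cells could put the hairpin directly into your desired population.

After the promoter, place an outron, a few hundred base pairs of GFP coding sequence, an intron, the same fragment inverted and the p10 3′UTR. Include a red marker to identify carriers.

Before dissociating anything, inspect whole larvae at your harvest stage. Establish an exposure for each tissue on siblings without the construct, then reuse it on carriers. Expect bright seam cells and variable hypodermal loss, and choose the line with the best separation.

Do this check for each line, since sparing rests on limited visual evidence and reports of spread are mixed. If seam brightness drops, try a sid-1 background, which should restore it if transport is responsible. Finally, confirm the sorted cells' identity by microscopy.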